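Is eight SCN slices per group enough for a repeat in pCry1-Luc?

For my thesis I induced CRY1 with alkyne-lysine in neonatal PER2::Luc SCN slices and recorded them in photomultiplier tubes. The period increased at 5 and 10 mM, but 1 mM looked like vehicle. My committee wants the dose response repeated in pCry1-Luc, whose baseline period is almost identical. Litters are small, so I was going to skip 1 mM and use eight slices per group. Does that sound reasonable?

The natural first move is to put your old effects into a power calculator and drop the dose that did nothing. Here that would probably discard a real response and misplace the bottom of your curve.

Start with the constructs. PER2::Luc alters one of the proteins CRY1 binds, whereas pCry1-Luc reports transcription with PER2 left native. The fusion line appears less sensitive to added CRY1, and matching baselines do not establish matching sensitivity.

For planning, put another 0.7–1 h on top of each old effect, including the null. You should anticipate up to about twice the lengthening at 5 and 10 mM, and a clear effect at 1 mM. Someone switching in the opposite direction should anticipate a loss.

Next, power for 1 mM using a cautious effect, say 0.6 h. With 1 and 10 mM as your two main tests against vehicle, 80% power requires:

n ≈ 19 × (SD/effect)² + 1.

An SD of 0.5 h gives 15 per group, so eight is too few. An SD near an hour would push that above 50. Run both genotypes together from one virus preparation first to refine your inputs.

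At 10 mM, cut about 25% more slices, so 19 instead of 15. Damping is stronger with pCry1-Luc, and you may be unable to fit some traces. Keep 5 mM as a fallback, and state how many slices you excluded from each group.

Finally, show that the longer period holds for several cycles, goes away when you wash out the inducer, and is visible in an independent signal such as calcium from the same tissue.

These figures are tentative and specific to CRY1 induction in SCN. Altered binding by the fusion is plausible but untested, so let your pilot overrule them.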